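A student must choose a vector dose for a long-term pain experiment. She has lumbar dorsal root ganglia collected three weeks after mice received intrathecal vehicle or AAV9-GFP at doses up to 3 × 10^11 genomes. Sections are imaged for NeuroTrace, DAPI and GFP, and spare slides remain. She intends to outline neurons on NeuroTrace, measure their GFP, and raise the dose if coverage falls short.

**Why could her count mislead her?** At high doses, some intensely green neurons lose NeuroTrace staining, while satellite cell nodules replace other neurons. She could underestimate coverage and escalate an already damaging dose.

**How should she count?** She should also search GFP for unoutlined, nucleated neurons. With A additions and P positives among N original outlines, coverage is 100 × (P + A)/(N + A). This correction is unvalidated and may be small, so she should also report 100 × P/N.

**What else should decide the dose?** She should score neighboring hematoxylin and eosin sections blind for nodules. Where these occur, coverage describes only survivors.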